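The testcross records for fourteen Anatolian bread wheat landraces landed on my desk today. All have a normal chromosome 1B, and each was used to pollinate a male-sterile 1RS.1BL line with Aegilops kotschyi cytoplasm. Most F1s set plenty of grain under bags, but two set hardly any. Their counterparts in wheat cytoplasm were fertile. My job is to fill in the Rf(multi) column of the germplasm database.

Those two entries must stay pending. A functional Rf(multi) can give an almost barren F1 and restore normally a generation later, still in one copy. The fertile counterparts implicate the cytoplasm without showing that 1BS is at fault.

I will pollinate both F1s with the 1RS.1BL maintainer, pick the 1B + 1RS.1BL offspring by markers, and score bagged heads beside a known single-dose restorer. About 2 seeds per spikelet means the allele works. I expect that, although the evidence is thin. Continued sterility would call for further backcrosses and a second tester.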